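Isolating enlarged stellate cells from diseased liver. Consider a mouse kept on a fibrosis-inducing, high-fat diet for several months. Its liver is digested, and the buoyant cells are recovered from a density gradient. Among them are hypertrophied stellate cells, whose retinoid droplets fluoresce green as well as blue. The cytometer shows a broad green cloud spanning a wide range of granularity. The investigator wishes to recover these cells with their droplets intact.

Collect the medium side-scatter band of the green-bright cloud. Although droplets scatter light, the highest-scatter events mostly yield opaque cells without discrete droplets, and fluorescence purity checks do not reveal this. Display side scatter on a linear axis, since a logarithmic one compresses the bands, and read it from the 561 nm laser where available. Examine test sorts microscopically and set an upper limit where opaque cells start to predominate. Expect roughly half the retained cells to be intact. This guidance has had little testing, so confirm the limit on each instrument.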